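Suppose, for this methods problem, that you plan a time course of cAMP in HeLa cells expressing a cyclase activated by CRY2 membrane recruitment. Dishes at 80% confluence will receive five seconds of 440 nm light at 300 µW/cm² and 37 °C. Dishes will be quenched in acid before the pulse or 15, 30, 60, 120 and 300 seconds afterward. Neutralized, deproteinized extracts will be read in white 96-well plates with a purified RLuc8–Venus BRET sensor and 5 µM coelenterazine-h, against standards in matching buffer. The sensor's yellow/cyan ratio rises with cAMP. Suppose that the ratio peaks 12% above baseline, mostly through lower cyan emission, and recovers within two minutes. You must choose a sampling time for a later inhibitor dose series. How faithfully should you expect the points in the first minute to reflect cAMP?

A ratio that rises mainly through lower cyan emission could mean more energy transfer, but it could also mean that something is absorbing cyan light or that illumination has disturbed the reporter.

The pulse cannot have bleached Venus or damaged coelenterazine-h, because both are added after extraction. Photoexcited CRY2 cannot plausibly filter the emission, since protein has been removed. A small absorbing molecule could survive extraction, but it would have to accumulate substantially and disappear within two minutes after only 300 µW/cm² × 5 s = 1.5 mJ/cm². Cellular flavins should be far too dilute for that. Meanwhile, donor dimming is an expected consequence of increased transfer, and the yellow gain need not match it.

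Differences in acidity or salt could shift the ratio, but the extracts are neutralized and compared with standards in matching buffer. Substrate decay dims both channels together and largely cancels. Neither readily explains an ordered rise and recovery.

Could the early response instead be delayed or hidden? Acid stops both cyclase and phosphodiesterases within seconds, and the sensor then reads a fixed concentration, so its binding kinetics cannot blur the time course. Saturation could flatten the peak, but would be evident from the standards already planned. Recovery before CRY2 fully dissociates is also plausible, because cAMP reflects degradation as well as synthesis.

The first-minute points should therefore reflect cAMP faithfully, with high confidence, although the true maximum may fall between samples and a 12% ratio change does not mean a 12% concentration change. The inhibitor series should use the sampled time with the highest calibrated cAMP, with the method unchanged.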